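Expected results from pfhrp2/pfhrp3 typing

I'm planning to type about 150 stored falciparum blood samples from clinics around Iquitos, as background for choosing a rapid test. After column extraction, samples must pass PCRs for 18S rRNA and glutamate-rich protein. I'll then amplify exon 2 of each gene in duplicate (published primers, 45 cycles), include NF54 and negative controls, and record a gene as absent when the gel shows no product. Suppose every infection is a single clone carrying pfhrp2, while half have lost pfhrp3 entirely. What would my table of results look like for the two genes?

I'm treating a blank lane as a missing gene, so I need to ask how a stored sample differs from NF54 apart from the deletion. One difference is template quality, since field DNA may be scarce, degraded or inhibited. The multicopy 18S target alone wouldn't protect me, but glutamate-rich protein is single-copy, like the genes being typed. Its assay won't have exactly the same detection limit, so a borderline sample could still drop out. With clinic infections and duplicate 45-cycle reactions, I'd expect that only occasionally.

Sequence is another difference, because NF54 can't show that the primers fit Peruvian alleles. A mismatch would have to block amplification in both duplicates and occur in a common local lineage to distort the table much. However, most exon 2 variation lies in the repeats, and the standard primers target the more conserved ends. I'd therefore expect varying band sizes far more often than false absences.

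NF54 also carries both genes, so it can't readily reveal whether the pfhrp3 primers amplify the related pfhrp2 when their own target is missing. That would hide deletions, and it wouldn't cancel against the control. It requires both primers to work on the wrong gene well enough to give a convincing band, which is unlikely to be routine at their proper annealing temperature. HB3, which lacks pfhrp3 but retains pfhrp2, would check this cheaply.

I'd expect the table to follow the true genotypes closely. If all 150 samples qualify, about 75 will be positive for both genes, about 75 will be pfhrp2-positive and pfhrp3-negative, and essentially none will fall in either pfhrp2-negative category. That gives roughly 0% pfhrp2 deletion and 50% pfhrp3 deletion, with band sizes varying among isolates. Samples failing the qualifying PCRs would simply reduce the denominator.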